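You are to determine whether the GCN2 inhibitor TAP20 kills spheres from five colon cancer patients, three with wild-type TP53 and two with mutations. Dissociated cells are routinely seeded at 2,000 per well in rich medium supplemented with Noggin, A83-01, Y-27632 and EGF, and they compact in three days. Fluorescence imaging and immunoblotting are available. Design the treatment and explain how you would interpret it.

Model answer: The culture routine includes a step that suppresses cell death, whereas the experiment must allow death to occur. If such protection continues during treatment, survival due to the medium is credited to the cells.

Y-27632, included to rescue dissociated cells, could thus make all five tumours appear resistant. It can virtually abolish core killing by GCN2 inhibition over three days. Because the evidence is narrow and laboratories' findings are mixed, the design should test for this interference.

Once spheres are compact, wash them and assign each patient four conditions: vehicle or 5 µM TAP20, in the presence or absence of Y-27632. Keep the medium rich, as the spheres generate their own nutrient shortage. Verify that withdrawal is tolerated and that size and compaction match, and include a known responsive, TP53 wild-type spheroid.

Stain live and dead cells at 72 hours. For core and rim separately, calculate dead-cell fluorescence as integrated density − (object area × mean background), comparing each drug arm with its own vehicle.

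The two mutants may stay negative throughout, since killing appears to depend on TP53. For any persistent negative, confirm that TAP20 blocks starvation-induced ATF4. Survival under glutamine restriction is only exploratory, because reported effects run in both directions. A culture killed only in the absence of Y-27632 should be reported as sensitive, with masking by the supplement.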